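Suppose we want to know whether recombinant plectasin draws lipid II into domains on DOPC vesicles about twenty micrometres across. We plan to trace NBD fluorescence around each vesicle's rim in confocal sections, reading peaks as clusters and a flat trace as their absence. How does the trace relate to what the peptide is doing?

Attach NBD to the far end of the isoprenyl tail, and compare vesicles containing 0.4 mol% probe with and without 1 µM plectasin.

The trace records only dye. A peak therefore requires labelled lipid both to enter assemblies and to keep shining there. With NBD on the seemingly dispensable stem lysine, plectasin gives no patches, though which requirement fails is unresolved. With the tail label, patches appear. Hence flatness with the lysine probe cannot exclude assembly.

Since even peaks report only modified lipid, finish with dye-free atomic force microscopy, comparing 1% lipid II against none.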